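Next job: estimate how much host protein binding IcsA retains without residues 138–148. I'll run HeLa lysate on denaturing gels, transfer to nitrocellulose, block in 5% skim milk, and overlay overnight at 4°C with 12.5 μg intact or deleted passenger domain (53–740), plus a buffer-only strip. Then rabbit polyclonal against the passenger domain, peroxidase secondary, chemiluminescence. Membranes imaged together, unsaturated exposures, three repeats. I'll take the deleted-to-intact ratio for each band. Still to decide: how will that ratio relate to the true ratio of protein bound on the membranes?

In this overlay, each band's signal is the amount of IcsA retained multiplied by the antibody signal per IcsA molecule. The measured ratio matches the true one if both proteins are detected about equally well.

Could the deletion remove an epitope? It could, but it takes out only 11 of 688 residues, about 1.6%, and a polyclonal raised against the whole passenger domain recognises many sites along it. A large bias would need much of the serum's reactivity to depend on that one short stretch, which is unlikely. Losing an epitope or two would lower the ratio slightly, probably by less than the scatter between blots. The mass difference is similarly trivial, so 12.5 μg of each is effectively equimolar.

Shared imaging and unsaturated exposures keep the signals comparable. After subtracting local background and any matching signal on the buffer-only strip, the deleted-to-intact ratio should approximately equal the true ratio bound. A band reading 0.3 means roughly 30% as much deleted protein bound there. I'll report each band's mean and spread over the three repeats.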